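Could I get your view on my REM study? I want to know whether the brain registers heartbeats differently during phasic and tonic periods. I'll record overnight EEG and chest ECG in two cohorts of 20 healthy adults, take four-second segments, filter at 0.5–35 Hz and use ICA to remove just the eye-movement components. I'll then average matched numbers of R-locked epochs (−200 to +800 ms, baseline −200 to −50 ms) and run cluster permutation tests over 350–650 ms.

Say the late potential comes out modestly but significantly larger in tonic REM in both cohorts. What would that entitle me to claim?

Let's start with what heartbeat-locked averaging assumes. It grew up in quiet, awake subjects, and relies on the heart's electrical contribution being similar across conditions while unrelated activity averages away. We need to ask whether REM has those properties.

The cardiac field reaches the scalp, and our ICA leaves it in. To mimic the effect, though, it must differ between states. It is strongest during the QRS complex and T wave, and at a sleeping rate of roughly 60 beats per minute, the T wave ends around 350–400 ms and the next P wave starts near 800 ms. Most of our window is therefore electrically quiet. Our baseline does include the P wave, but we are comparing the same sleeper within one stage, usually with heart rates only a few beats per minute apart. That is unlikely to reshape the waveform enough, and our chest ECG lets us check directly.

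Phasic REM also has far more eye movement than quiet wakefulness. Those movements are not tightly locked to the R peak, so what survives ICA should mainly add noise, and is unlikely to produce the same signed difference in two cohorts.

We could therefore claim a modest, replicated increase in the late heartbeat-evoked potential in tonic relative to phasic REM, consistent with the brain processing cardiac signals differently in the two states. We should report heart rate and the identically processed ECG alongside it, expecting no matching difference. The result would not establish conscious perception of heartbeats, or the exact timing and source of the effect.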